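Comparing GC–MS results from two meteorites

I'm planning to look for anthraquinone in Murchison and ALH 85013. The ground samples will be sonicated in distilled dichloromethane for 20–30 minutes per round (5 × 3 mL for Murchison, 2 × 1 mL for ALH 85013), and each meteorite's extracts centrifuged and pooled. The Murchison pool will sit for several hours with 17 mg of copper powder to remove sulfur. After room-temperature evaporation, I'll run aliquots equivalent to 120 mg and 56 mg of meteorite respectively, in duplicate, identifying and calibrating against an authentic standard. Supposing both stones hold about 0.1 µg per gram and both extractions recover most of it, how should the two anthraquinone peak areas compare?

The Murchison peak should be about twice as large. At 0.1 µg per gram, 120 mg of Murchison contains 12 ng of anthraquinone and 56 mg of ALH 85013 contains 5.6 ng, a ratio of about 2.1. The different extraction volumes drop out because you evaporate the solvent and recover most of the compound in both cases.

Evaporation also concentrates impurities, and Murchison sees more solvent (15 mL against 2 mL) as well as the copper, so could contamination inflate its peak? To matter, the reagents would have to supply nanograms of anthraquinone itself, or of something matching both its retention time and its mass spectrum. Anthraquinone boils at about 380 °C, so distilling dichloromethane at 40 °C leaves it behind, and 17 mg of copper is an unlikely source of that much. Typical background compounds, such as phthalates and siloxanes, are readily distinguished from its ions at m/z 208, 180 and 152 by comparison with your standard. A routine procedural blank will document this, but there is little reason to expect the ratio to shift.

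The simple expectation holds. With the same injection conditions and a linear detector response, expect Murchison and ALH 85013 peak areas of roughly 2:1, allowing for modest differences in recovery and injection. After calibration and division by the mass each aliquot represents, both should come out near, or slightly below, 0.1 µg per gram.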